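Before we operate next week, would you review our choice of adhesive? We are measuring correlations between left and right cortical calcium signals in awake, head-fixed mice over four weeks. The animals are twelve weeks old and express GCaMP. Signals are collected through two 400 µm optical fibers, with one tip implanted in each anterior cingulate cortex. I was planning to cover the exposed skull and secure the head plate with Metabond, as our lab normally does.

Go ahead with Metabond. Self-curing cements cause optical trouble when a camera must look through them, because bubbles and drying flaws become fixed blind areas. For that kind of transcranial imaging, UV-cured NOA61 under glass lets you remove defects before hardening, although results vary among laboratories and need checking locally. Your light travels inside fibers that end in the brain. It never crosses the cement, whose job here is to hold things still.

Follow your normal approved procedure:

1. Measure transmission through each fiber implant, and reject any that are chipped or transmit poorly.
2. Anesthetize the mouse, provide analgesia and warmth, lubricate the eyes, and level the head in the stereotaxic frame.
3. Expose the skull aseptically, remove the periosteum, and stop any bleeding. Clean, dry bone matters most for a lasting bond.
4. Prepare the surface according to your usual cement protocol, rinsing away any etchant and drying again.
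5. Drill at your two coordinates and lower the fibers slowly, angling them if the ferrules need clearance.
6. Mix the Metabond in a chilled dish as the manufacturer directs. Spread it around the ferrule bases and over the bone, keeping the polished ends clean.
7. Let it set completely before releasing the holders.
8. Cement the head plate in position, leaving enough bare ferrule for the mating sleeves.
9. Fit dust caps, give postoperative care, and allow recovery before habituating the mouse to restraint.

At each session, confirm that the implant is firm, clean the connectors, and use consistent excitation power. Record an isosbestic reference, around 405–415 nm, to help identify shared motion that could inflate the correlation. Correct each trace for bleaching and motion, calculate ΔF/F, and compute the Pearson correlation between sides during comparable behavior. When the experiment ends, verify both tip positions histologically.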